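When does a sensible requirement throw away a discovery? Microbiologists who sort gut bacteria with a sugar-binding protein often discard species undetected in the unsorted sample. Yet sorting can enrich rare cells until they become detectable, so that requirement loses real binders.

Biochemists may insist that two proteins each pull the other out of an extract. True partners often manage only one direction, possibly because the tag used for capture is buried. Both fields demand a credential that some real cases lack.

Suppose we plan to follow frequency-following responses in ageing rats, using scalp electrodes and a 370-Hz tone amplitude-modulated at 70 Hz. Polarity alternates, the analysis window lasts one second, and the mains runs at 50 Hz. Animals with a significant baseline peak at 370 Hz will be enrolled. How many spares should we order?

Our credential is a single peak, and any responder without it gets rejected. But this tone also contains sidebands at 300 and 440 Hz. We might replace usable rats and order too many.

Healthy humans occasionally respond detectably at a sideband but not at the carrier. In rats that is a suspicion, so run a pilot. Drop 300 Hz, a mains harmonic. Subtract the two polarity averages, then test 370 and 440 Hz against neighbouring bins, each at 0.025, accepting either. Block the sound tube to check for stimulus leakage. See whether any rats pass only at 440 Hz, and base the order on the fraction passing at neither frequency.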